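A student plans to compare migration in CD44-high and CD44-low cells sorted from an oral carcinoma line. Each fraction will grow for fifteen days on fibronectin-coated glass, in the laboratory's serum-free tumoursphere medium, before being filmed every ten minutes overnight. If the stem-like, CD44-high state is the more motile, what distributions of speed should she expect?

Predicting two separate peaks assumes that a medium used to select floating cells will also fix the identity of attached ones. Selection, however, can work through differential survival alone. Her fast population might acquire a slow subgroup, while the slow population dwindles, making motility seem only loosely tied to cell state.

There is reason to suspect this. In mammosphere medium, attached CD44-high/CD24-low transformed mammary cells can produce epithelial CD44-low/CD24-high cells within two weeks, and their non-stem counterparts die. Complete serum medium can maintain both for about a month. With the cause unknown and published experience mixed, the outcome in oral cells needs testing.

She should first grow both fractions on coated glass for 14 days in each candidate medium, including DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. She should use whichever preserves viability, markers and morphology in both, and restain on filming day.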